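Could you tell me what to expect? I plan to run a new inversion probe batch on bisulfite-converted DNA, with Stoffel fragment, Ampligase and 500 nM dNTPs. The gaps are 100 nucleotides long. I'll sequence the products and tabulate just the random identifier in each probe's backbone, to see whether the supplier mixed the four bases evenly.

If the synthesis was even, you should see roughly a quarter of each base at every position.

Your fill does resemble reactions in which a richer feed favours the wrong product. At 500 nM, this capture can yield mostly circles without inserts, for uncertain reasons. Laboratories disagree about it, so someone measuring methylation should start at 5–50 nM, fill for 16 hours at 50 °C, and check inserts and coverage against a higher concentration.

That loss only matters when the answer lies in the insert, however. Your identifier is built into the probe before capture, and an empty circle carries it just as a filled one does.

Run the reaction as planned. Keep all reads with a recognisable backbone, extract the identifiers, and count the bases position by position.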